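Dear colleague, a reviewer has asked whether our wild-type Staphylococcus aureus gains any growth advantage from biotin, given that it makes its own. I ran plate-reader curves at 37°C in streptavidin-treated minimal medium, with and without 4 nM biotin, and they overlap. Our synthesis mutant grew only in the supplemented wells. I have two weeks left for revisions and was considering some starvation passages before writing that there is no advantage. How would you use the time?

Repeat the same comparison at 30°C before trying starvation. Your mutant indicates that the depletion worked, but biotin's benefit can disappear at the 37°C optimum, where synthesis need not limit growth. At 30°C, supplemented cells may grow around one and a half times as fast.

Allow about 40 hours, fit ln(blank-corrected OD) against time over the exponential phase, and compare doubling times as ln2/slope. Not every lab sees this pattern, so check it with independent cultures at both temperatures. Give the reviewer a separate conclusion for each temperature.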